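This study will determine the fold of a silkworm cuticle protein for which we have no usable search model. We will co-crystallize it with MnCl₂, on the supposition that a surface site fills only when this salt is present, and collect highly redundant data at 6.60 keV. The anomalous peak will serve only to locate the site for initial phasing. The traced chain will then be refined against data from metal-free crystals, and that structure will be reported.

Measure the anomalous differences accurately, since finding the site and phasing both depend on them. We will keep the dose low, monitor radiation damage and cut the substructure search at the resolution where the anomalous correlation between half datasets fades.

A site that fills only with a manganese salt can contain zinc that was never added, and this matters when a conclusion names the bound element. Here the peak supplies only a position. That position serves equally well whichever metal contributes, and refinement of the site's occupancy absorbs the difference in scattering strength. We will therefore collect at the one planned energy.

After locating the site, we will complete the substructure with any visible sulfurs, calculate phases in both hands and apply density modification. We will keep the hand that gives connected, protein-like density and trace the chain. We will then place that model in the metal-free data, refine it with a free set of reflections held aside, validate the geometry and report the fold.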